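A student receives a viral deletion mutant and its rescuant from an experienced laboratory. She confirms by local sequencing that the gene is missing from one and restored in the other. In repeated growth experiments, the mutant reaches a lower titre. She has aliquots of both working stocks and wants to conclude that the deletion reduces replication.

**Question 1. What has she assumed without testing?**

She has assumed that the stocks match everywhere else. Plaque purification, passage and tube mix-ups can leave a supposed pair a dozen or more protein-altering mutations apart. Local sequencing overlooks those changes, and repetition reproduces their effects.

**Question 2. How should she test that assumption?**

She should sequence both working stocks in full, with the parent if available, and align them to a common reference. She then checks the deletion boundaries, notes unresolved regions, and lists small variants, large deletions and foreign sequence, with coding effects and frequencies (supporting reads divided by total reads). A genuine rescuant shares essentially all the mutant's near-fixed variants outside the repair.

**Question 3. What may she conclude?**

Before sequencing, she can report only the titre difference, stating that other mutations are not excluded. If the deletion alone separates the stocks, she can attribute the defect to it, including possible effects on neighbouring genes. Additional differences weaken that claim without disproving it, and call for rebuilding from one clone, resequencing and retesting.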